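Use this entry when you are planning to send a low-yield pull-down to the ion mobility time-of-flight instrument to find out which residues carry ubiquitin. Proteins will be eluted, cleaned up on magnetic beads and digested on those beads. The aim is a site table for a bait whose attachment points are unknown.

1. Elute in SDS at ambient temperature without thiols. The customary hot DTT elution can break serine esters and cysteine thioesters.
2. Include charged wild-type and C85S UbcH5c to test both linkages. Abundant E2 conjugates remain identifiable even after boiling, so troubleshoot if either fails.
3. Allow +114.0429 Da on lysine, cysteine, serine and threonine, because lysine-only searches overlook the rest.
4. When only the bait lacks sites, still consider ester loss during overnight digestion. Acidic digestion is not yet validated for diglycine, so run it beside trypsin, using Arg-C Ultra and Lys-C for three hours at 37 °C and pH 5.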